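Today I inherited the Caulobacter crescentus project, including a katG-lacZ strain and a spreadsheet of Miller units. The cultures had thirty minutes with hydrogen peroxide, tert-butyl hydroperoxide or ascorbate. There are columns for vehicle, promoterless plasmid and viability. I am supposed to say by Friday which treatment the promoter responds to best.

A low number here could mean weak induction or oxidized β-galactosidase, and none of those columns tells me which. Since each agent could hide a different share of the response, I'll rank them by katG mRNA, using quantitative RT-PCR and a reference I've confirmed is stable.

I don't know whether these doses hurt the reporter. I'll give untreated LacZ extract thirty minutes with each agent or vehicle, without reductant, and treat a constitutive fusion strain likewise. Miller units count only where the extract retains its activity and the strain's activity keeps pace with its lacZ mRNA.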